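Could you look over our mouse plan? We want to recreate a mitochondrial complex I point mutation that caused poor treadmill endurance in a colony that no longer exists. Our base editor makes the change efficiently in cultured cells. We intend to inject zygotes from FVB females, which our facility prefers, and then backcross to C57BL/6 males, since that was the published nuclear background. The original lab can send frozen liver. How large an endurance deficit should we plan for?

Ask for the liver before assuming any deficit. Your backcross will restore the published nuclear background, but every mouse will retain the egg donor's mtDNA.

That can decide the phenotype. In Drosophila, CoI T300I is lethal at high temperature alongside CoIII leucine 109, yet essentially harmless with the common proline. Leucine alone causes no defect, so healthy donors are not necessarily interchangeable. Nobody can infer from this that your allele has such a partner, but checking costs little compared with a colony.

1. Sequence the whole mtDNA coding region from the liver and your facility's candidate females, noting the original mutation load.
2. Collect zygotes from the original maternal lineage or its closest sequence match.
3. Breed through edited females, using C57BL/6 males.
4. Verify the edit, a comparable mutation load and the remaining haplotype, including any unintended edits.
5. Pilot endurance against identically backcrossed, unedited mice of that maternal lineage, and size the study afterward.

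If you already have FVB-derived founders, keep them for comparison, without assuming they will show the published weakness.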